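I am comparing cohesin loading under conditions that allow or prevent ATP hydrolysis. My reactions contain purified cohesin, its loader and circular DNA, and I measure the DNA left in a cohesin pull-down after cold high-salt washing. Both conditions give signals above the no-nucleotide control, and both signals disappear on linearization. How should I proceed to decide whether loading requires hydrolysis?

Signals like these arise whenever protein closes around DNA, and that happens before loading is complete. With hydrolysis prevented, DNA lodges between Smc3 and the loader in an enclosure that tolerates cold salt. Linearization frees it just as it frees loaded DNA, making hydrolysis look dispensable.

Distinguish the two with sustained warmth in high salt, which dislodges the intermediate while hydrolysis-loaded cohesin largely remains.

Stop in cold 750 mM NaCl, omitting nucleotides thereafter, and capture at 4°C. Follow one cold 750 mM wash with three at 500 mM. Incubate half the beads in 500–750 mM NaCl for an hour at 32°C, with the remainder in matching buffer on ice. Retain the supernatants, repeat the cold wash, rinse in about 100 mM NaCl, and elute.

Judge hydrolysis dependence from warm-retained DNA divided by half the input, against your no-nucleotide control. The iced sample measures all salt-resistant entrapment. Verify cohesin retention, intact released DNA, and release of the survivors by cutting. Support comes from fission yeast proteins, so establish the duration for yours with a time course.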